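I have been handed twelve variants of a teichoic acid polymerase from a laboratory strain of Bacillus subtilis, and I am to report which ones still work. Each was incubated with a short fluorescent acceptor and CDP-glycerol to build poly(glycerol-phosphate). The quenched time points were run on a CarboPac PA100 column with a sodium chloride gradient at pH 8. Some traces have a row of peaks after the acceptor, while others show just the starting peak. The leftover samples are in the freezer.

My first thought is to count later peaks as product, so I should check that extension has to move a chain later here.

That assumption fails when a polymerase alternates a neutral sugar with a charged unit. Galactose pulls a short acceptor earlier, glycerol-phosphate pushes it later, and a chain can gain five repeats while hardly leaving the starting peak. With such an enzyme I would score short products on a 25% polyacrylamide gel.

These reactions build poly(glycerol-phosphate), though. Every added residue brings a negative charge, and no neutral sugar goes in to offset it. The products should elute progressively later, so the traces I have are the right data. I will proceed as usual.

1. I will locate the acceptor in a no-enzyme run and compare repeated injections to see how much its retention drifts.
2. I will check that wild type gives a series of later peaks, and use a no-acceptor reaction to identify background fluorescence. If any of these controls is missing, I will run it first.
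3. I will integrate the acceptor and product peaks with the same baseline rules for every sample.
4. I will calculate conversion as the summed product area divided by the combined area of products and acceptor. Each chain has one tag, so this approximates the fraction of chains extended.
5. I will call a variant active if its later peaks exceed background and grow with time. To rank the active ones, I will compare early slopes of conversion against time, divided by enzyme concentration.
6. I will repeat the negatives with a longer incubation, and report any that remain unchanged as having no detectable activity under these conditions.

I have no reason to thaw the leftovers for a gel. I can start integrating this afternoon.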